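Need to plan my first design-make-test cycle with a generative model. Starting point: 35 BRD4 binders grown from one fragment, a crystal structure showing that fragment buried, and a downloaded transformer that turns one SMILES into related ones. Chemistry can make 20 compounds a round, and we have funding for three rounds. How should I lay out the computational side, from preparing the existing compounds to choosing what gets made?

Keep the buried fragment fixed and vary its growth vectors. Standardise the 35 structures, gather comparable potencies, and check that docking reproduces the crystal pose, retaining the conserved waters.

If your transformer was trained on randomised, aligned pairs, write each SMILES fragment first, since such models seem to copy the start and edit later parts. If possible, force that prefix, leaving growth vectors open. Pilot against canonical and randomised strings, checking fragment retention and variety. If it was trained only on canonical SMILES, use those. Generate about 20,000 outputs from the best strings. Deduplicate and filter for the fragment, properties and reactive groups. If few survive, enumerate from available building blocks.

Dock with the fragment restrained, checking strain and the conserved asparagine contact (Asn140 in BD1). Review about 100 with your chemists, choosing 12 likely improvements, six exploratory compounds and two tests of the binding mode, plus reserves.

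Assay alongside existing binders, measuring solubility too. Update a simple potency model each round, and devote round three to combining the best substituents.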